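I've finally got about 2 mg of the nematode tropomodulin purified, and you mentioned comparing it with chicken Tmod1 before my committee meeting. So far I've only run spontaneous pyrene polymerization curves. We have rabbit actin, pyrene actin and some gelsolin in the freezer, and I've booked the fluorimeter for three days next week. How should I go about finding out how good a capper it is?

Measure inhibition of pointed-end elongation from gelsolin-capped seeds, with chicken Tmod1 titrated alongside. Spontaneous curves mostly report nucleation and barbed-end growth, so they won't give you a capping affinity.

Make seeds by polymerizing 10 µM actin with 100 nM gelsolin in buffer containing 0.2 mM calcium and no EGTA. Dilute tenfold into 1.5 to 2 µM monomer, 5 to 10% pyrene labeled, in 50 mM KCl, 2 mM MgCl2, 0.2 mM ATP, 0.2 mM calcium and 10 mM imidazole, pH 7.

Use day one to confirm that the slope scales with seed concentration and greatly exceeds the unseeded control. On day two, titrate both proteins from 10 nM to 3 µM, and fit normalized initial slopes for half-maximal inhibition. Expect roughly 0.1 to 0.3 µM for Tmod1. Spend day three on repeats and a cross-check, diluting capped pyrene filaments to 0.1 µM to measure protection from disassembly.

This week, gel filter the actin and secure the Tmod1, plus tropomyosin if possible. It tightens Tmod1 capping to nanomolar or better, so extend those titrations downward. If your protein looks weak, try nematode tropomyosin before judging it. Two milligrams is plenty, so freeze small aliquots now.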